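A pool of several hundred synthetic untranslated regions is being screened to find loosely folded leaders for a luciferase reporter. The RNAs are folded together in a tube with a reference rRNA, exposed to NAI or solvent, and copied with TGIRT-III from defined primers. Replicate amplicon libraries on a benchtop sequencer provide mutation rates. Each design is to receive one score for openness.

Suppose a fully open design has adenine fraction p. If other open bases gain mutations at average rate s, and open adenines at r × s, its mean increase is

score = s × [1 − p × (1 − r)].

Whenever r is below one, adding adenines lowers the score without adding any pairs. Adenine is strong in many SHAPE protocols, but it can be weakest with NAI and TGIRT-III. Any such deficit is already in the cDNA, so amplicon sequencing preserves it.

Support comes from only one protocol, so measure r. Keep sites with at least 1,000 reads in both libraries, inspect raw rate distributions by base, and subtract control from treated rates. At accessible, unpaired reference sites, divide adenine's mean increase by that of the other bases, checking replicate agreement.

If adenine still separates paired from unpaired sites, try normalizing by base. Otherwise, omit it. Keep either untested correction only if it improves agreement with the reference structure. Finally, rank the designs with and without adenines before rejecting A-rich leaders as folded.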